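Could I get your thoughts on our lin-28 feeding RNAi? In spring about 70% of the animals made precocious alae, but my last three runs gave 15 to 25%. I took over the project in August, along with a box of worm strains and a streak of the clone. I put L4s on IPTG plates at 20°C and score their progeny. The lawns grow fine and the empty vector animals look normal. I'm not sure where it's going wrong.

My best bet is weak dsRNA induction or a deteriorated clone, since healthy lawns say little about either.

1. Pour fresh plates with 1 mM IPTG and 25 µg/ml carbenicillin. Seed from a fresh ampicillin culture and induce overnight at room temperature.
2. Replace the inherited streak from the frozen stock, and sequence the insert.
3. Check the spring records for strain and scoring stage. They may have used a sensitized background such as rrf-3. Score just after the third molt, staging by vulva and gonad.

To separate these, compare old and fresh clones on old and fresh plates, with dpy-13 RNAi alongside. If that control also stays weak on fresh plates, thaw the spring worm strain. A lin-28 mutant will confirm that you're recognizing the alae.

If all that checks out and your worms carry a reporter the spring ones lacked, run unmarked animals alongside. Integrated scm::gfp can suppress precocious alae in lin-42 nulls, though that may not extend to lin-28.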